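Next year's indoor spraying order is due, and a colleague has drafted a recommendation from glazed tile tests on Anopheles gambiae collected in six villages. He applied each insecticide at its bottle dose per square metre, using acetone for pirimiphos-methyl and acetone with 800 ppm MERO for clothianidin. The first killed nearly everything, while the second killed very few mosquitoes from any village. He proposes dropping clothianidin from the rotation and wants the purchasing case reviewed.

These results cannot justify dropping clothianidin. Pirimiphos-methyl in plain acetone keeps roughly its bottle potency on tiles, while insecticides requiring MERO can be around 10 to 200 times weaker. His contrast could therefore appear even if every village were fully susceptible.

Base the order on standard assays with a susceptible reference colony. Put that colony on his existing tile recipe as well. If it survives, the tile results say little about resistance.

If tiles are to inform later screening, establish the MERO level before the dose, because it strongly changes clothianidin's potency there. Try 2000 ppm, checking with adjuvant-only controls that this species tolerates it. Then expose the colony to fivefold steps from 500 down to roughly 0.006 mg/m². Refine the transition, verify nearly complete kill across separate coating batches, and adopt twice the LC99.9 provisionally, holding the recipe and timings constant.

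The size of the surface effect is poorly established across species, so no simple correction factor can repair his village figures. Those populations need retesting.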